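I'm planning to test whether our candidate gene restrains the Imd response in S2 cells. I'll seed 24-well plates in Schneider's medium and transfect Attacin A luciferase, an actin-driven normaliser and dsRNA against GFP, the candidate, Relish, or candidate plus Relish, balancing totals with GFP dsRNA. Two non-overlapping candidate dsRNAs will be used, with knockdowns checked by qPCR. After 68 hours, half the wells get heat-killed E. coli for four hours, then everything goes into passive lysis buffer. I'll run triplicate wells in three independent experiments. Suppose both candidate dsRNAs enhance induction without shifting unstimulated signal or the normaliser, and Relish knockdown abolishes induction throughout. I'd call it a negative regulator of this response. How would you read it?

The final signal depends on plasmid uptake, promoter activity, luciferase turnover and the normaliser, so a higher ratio need not mean stronger immune signalling. A falling denominator is the most obvious alternative, but the normaliser is stated to be unchanged. That also argues against large differences in cell number, transfection or lysis. General stabilisation of the reporter enzyme should raise unstimulated signal too, and that does not happen in the proposed outcome.

The knockdown could mislead through off-target silencing, but two non-overlapping dsRNAs are unlikely to share the same unintended target, and qPCR checks the intended one. Balancing with GFP dsRNA controls for total RNA load. Competition in the double knockdown could weaken Relish silencing, but this would leave residual induction rather than abolish it.

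The stimulus raises two further questions. S2 cells vary in responsiveness and sometimes need ecdysone priming, but induction in the GFP wells would show that these cells respond adequately within four hours. Heat-killed E. coli also presents more than peptidoglycan, and Attacin A can receive input from other pathways. However, loss of induction in the candidate plus Relish wells shows that the extra signal still requires the Imd transcription factor. That result does not place the candidate upstream of Relish, since a brake acting at the promoter or on the availability of peptidoglycan could give the same pattern. The proposed claim does not depend on choosing among those mechanisms.

Go ahead as planned. With the stated outcome, the risk of an artefact is low, and the candidate can be described with good confidence as a negative regulator of the Relish-dependent Attacin A response to E. coli in S2 cells.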